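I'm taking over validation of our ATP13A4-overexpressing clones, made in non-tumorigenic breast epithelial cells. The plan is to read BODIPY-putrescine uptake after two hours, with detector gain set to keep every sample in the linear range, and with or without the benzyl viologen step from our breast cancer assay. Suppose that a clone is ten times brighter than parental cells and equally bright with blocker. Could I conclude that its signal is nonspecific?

Detector saturation could hide a decrease, but not with everything in the linear range. What I'd really be doing is equating "resists this drug" with "isn't transport", on the strength of how the drug behaves in another line. That holds only if its target is needed in both. If it works on an accessory step that varies among cells, perfectly real transport can go straight past it.

Benzyl viologen might be such a drug, acting upstream of ATP13A4, though nobody has proved it. A tenfold rise is about what working ATP13A4 gives with putrescine, so I could be discarding exactly the clone we want.

No, then. Benzyl viologen lowers the cancer line's native uptake but leaves uptake in these overexpressers where it was, so an unchanged signal is what I should expect from a good clone. I'll rewrite the step to use the competing substrate MGBG, 10 µM for 30 minutes before probe, and run the inactive D486N mutant beside the parental cells. I'll keep clones that are far brighter than the mutant and that dim with MGBG while staying viable.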